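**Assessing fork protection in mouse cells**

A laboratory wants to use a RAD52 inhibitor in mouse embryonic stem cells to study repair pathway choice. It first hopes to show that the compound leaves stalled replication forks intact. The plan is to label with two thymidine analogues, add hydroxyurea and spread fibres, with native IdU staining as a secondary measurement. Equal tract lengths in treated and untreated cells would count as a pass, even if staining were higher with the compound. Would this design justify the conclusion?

Length alone cannot justify a pass when nascent single-stranded DNA is rising. In human MRC5SV40 fibroblasts stalled with hydroxyurea, RAD52 inhibition increases native IdU staining without appreciably shortening conventional tracts. A protocol using the single-strand-specific nuclease S1 nevertheless shows shortening that depends on MRE11. Mouse stem cells need not behave alike, so the laboratory should treat this as a risk and test for it.

The essential design has three arms, each containing treated and untreated cultures. One arm is spread directly, one receives a mock digest in buffer, and one receives S1. The mock separates the action of the enzyme from the considerable handling that accompanies it.

Cells are labelled, stalled and collected before double-strand breaks accumulate. The fibroblast limit is four hours of hydroxyurea, and a neutral comet assay can help set the limit in a new cell type.

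The procedure should be copied in full before it is adapted. Cells in the mock and S1 arms are permeabilised for 5–10 minutes in 10 mM MOPS pH 7 containing 100 mM NaCl, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100. They are washed with PBS and then with S1 buffer (50 mM NaCl, 30 mM sodium acetate, 10 mM zinc acetate, 5% glycerol, pH 4.6). A 30-minute incubation at 37°C follows, with or without 20 U/mL S1. After washes in S1 buffer and then 0.1% BSA in PBS, the cells are scraped, pelleted and spread.

Treated and untreated tracts are compared arm by arm. Shortening restricted to the S1 arm reveals single-stranded DNA missed by direct spreading, and its reversal by 50 µM mirin supports a role for MRE11. Shortening present in the mock but absent from direct spreads implicates handling.

The pass criterion should therefore be rewritten to require this comparison whenever staining rises and tracts stay long.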